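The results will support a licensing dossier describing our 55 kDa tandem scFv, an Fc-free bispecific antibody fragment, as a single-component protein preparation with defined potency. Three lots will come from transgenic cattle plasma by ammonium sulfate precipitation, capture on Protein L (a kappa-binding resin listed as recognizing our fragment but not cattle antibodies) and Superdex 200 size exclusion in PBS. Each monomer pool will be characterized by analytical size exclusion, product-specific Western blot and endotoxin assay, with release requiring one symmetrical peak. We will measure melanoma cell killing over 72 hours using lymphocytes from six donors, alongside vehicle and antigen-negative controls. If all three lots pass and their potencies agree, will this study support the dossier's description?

Cattle plasma contains roughly 35 grams of albumin and 20 grams of IgG per liter. I don't know your expression level, but even at 100 milligrams per liter, host proteins would outweigh the fragment about 700-fold. Reaching 99% purity would then require around 70,000-fold enrichment. If precipitation gave tenfold and Protein L a hundredfold, you would load the sizing column with about 40% host protein. Those yields are illustrative, but they show how little nonspecific carryover it takes, even if the resin's listed specificity holds.

Intact cattle IgG, at 150 kDa, should mostly separate from your monomer on Superdex 200, so it is the lesser worry. Albumin, at 66 kDa, is only 1.2 times your fragment's mass, which means about 6% in radius for similar shapes. The column needs something approaching a twofold mass difference for clean separation. Albumin, or antibody fragments near 50 kDa, could therefore sit inside one symmetrical peak. Analytical size exclusion repeats the same separation, and a product-specific Western cannot see cattle proteins, so neither would expose them.

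Could the killing assay catch this? Your endotoxin test and antigen-negative controls deal reasonably with nonspecific activation, and six donors sample biological variation. An inert contaminant, however, would pass unnoticed. A pool containing 30% host protein would shift the apparent half-maximal concentration only about 1.4-fold, within ordinary assay scatter. Three lots made identically could share that contamination and agree nicely, while all understating potency per milligram of fragment.

So no, the study would support consistent activity, but would not establish a single-component preparation. I am confident of that gap, although I cannot say that your lots actually are contaminated. Before using that description, analyze each monomer pool by quantitative mass spectrometry against the bovine proteome, and express potency against the measured amount of fragment itself.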